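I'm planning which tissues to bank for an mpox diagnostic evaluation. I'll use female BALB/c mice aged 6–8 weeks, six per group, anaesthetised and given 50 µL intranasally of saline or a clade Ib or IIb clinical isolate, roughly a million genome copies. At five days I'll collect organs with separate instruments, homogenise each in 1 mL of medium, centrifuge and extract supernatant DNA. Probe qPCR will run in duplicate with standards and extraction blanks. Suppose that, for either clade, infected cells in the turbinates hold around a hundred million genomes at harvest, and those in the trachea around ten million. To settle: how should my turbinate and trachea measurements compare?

My first question is whether leftover inoculum could supply the signal, since qPCR counts deposited genomes as readily as new ones. But the whole dose is about a million copies. Even if it all stayed in one tissue for five days, it would add only 1% to the turbinates or 10% to the trachea. After clearance and drainage into the lungs and gut, it will add much less, so I can dismiss it.

Next I wonder whether losses really cancel between tissues. Poxvirus is largely cell-associated, so unbroken cells and debris will carry some genomes into the pellet. Bony turbinates and cartilaginous trachea may break up differently or carry different amounts of inhibitor, and neither clean standards nor extraction blanks would show that. However, erasing the gap would require tenfold poorer recovery from the turbinates. With thorough homogenisation and a gentle spin, my rough expectation is a difference of twofold or so, which would shift the ratio but preserve the order. Both organs go into 1 mL, so equal extraction volumes compare totals per organ, whereas normalising per milligram would give a different ratio.

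I therefore expect the turbinates to read about tenfold higher than the trachea for either clade, or roughly 3.3 cycles earlier. The ceilings are about 10⁸ and 10⁷ copies per mL of homogenate, with measured values lower because of incomplete recovery. Both should be clearly positive and the saline controls negative. I would bank both, with turbinates as the higher-load material.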